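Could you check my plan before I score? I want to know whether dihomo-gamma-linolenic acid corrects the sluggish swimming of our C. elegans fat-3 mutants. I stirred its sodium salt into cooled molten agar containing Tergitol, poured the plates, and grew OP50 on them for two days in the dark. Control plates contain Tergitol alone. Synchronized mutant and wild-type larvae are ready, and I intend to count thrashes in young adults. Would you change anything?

Go ahead with the plates you have. The chemical form of a supplement becomes a worry when you stir it into bacteria just before seeding. Given that way, a free fatty acid can fail where its methyl ester rescues, and a salt may fail too. Your salt was cast into agar with detergent, and the bacteria grew on it. That is a separate, established route in which the food takes up lipid as it grows, so you have no reason to switch reagents.

1. Put mutant and wild-type larvae on both supplemented and Tergitol-only plates.
2. Raise them at one temperature, and match them by developmental stage at scoring.
3. Transfer young adults to buffer, allow a fixed settling time, and count thrashes without knowing the treatment.
4. Repeat with independent batches, comparing supplemented and control mutants within each batch.

Read faster swimming as rescue, even if it falls short of wild type. If nothing changes, measure the fatty acid in washed worms, as you would before accepting any negative feeding result.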